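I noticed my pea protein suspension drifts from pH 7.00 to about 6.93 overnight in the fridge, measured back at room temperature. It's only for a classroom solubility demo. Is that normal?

Yes, that's normal, and it won't affect your demo. A shift of 0.07 is close to the everyday variation of a pH meter between calibrations. Pea protein also keeps hydrating and equilibrating for hours after you adjust it, and the suspension can absorb a little carbon dioxide from the air, so a slight downward drift is expected.

Pea protein is least soluble at around pH 4.5, so at 6.93 you are still far from the point where it drops out, and it will look just as it did at 7.00. You can use it as it is. Let it come to room temperature and stir it well before dividing it up, since some settling overnight is usual, especially with commercial powders.

For a clear contrast, set up portions at about pH 2, 4.5 and 7 or 8, checking each just before the class. If the powder leaves a lot of sediment, use the liquid poured off the top before stirring, which makes the clumping at pH 4.5 much easier to see. Allow 15 to 30 minutes for the clumps to settle.

Keep the suspension covered in the fridge and use it within two or three days. Make a fresh batch if it smells sour or the pH falls by several tenths.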